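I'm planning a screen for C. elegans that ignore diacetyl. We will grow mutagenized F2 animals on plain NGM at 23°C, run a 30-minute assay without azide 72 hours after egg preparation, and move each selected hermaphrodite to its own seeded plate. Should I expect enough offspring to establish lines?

Breeding from the very animals you have tested is risky if the test comes after their fertility has run down, because good candidates can then leave no descendants. That happens in worms selected on Day 4 of adulthood, when little self-sperm remains. Those need young males, and an earlier one-day FUdR pulse can improve their yield further, though nobody knows how.

At 72 hours and 23°C, however, yours will be Day 1 adults, with most of their sperm and egg laying still ahead of them. Expect ample self-progeny from most, apart from the sickly or sterile animals that any mutagenesis produces. You need neither males nor FUdR. Single them as planned, let them self, and retest their offspring.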